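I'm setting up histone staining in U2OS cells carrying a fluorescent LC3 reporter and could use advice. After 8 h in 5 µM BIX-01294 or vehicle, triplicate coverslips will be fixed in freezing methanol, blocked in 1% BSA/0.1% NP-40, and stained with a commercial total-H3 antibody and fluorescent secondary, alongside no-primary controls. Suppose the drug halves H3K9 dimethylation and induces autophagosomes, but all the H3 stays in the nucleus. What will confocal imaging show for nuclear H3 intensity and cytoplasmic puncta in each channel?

Let's separate the mark from the protein. Halving H3K9 dimethylation removes no H3, and total-H3 antibodies usually recognise a region far from K9. Bulk H3 turns over across days, so eight hours changes little.

Does our antibody run out? Roughly 100,000 cells with 100 million H3 molecules each give ten trillion epitopes, whereas 100 µl at 1 µg/ml supplies about 400 billion antibodies. Many epitopes are buried, but staining could still be antibody-limited and brighter at nuclear rims. That affects both groups alike at similar cell densities, so it blunts quantification without creating puncta.

Could we lose the reporter, or see it in the wrong channel? Methanol can dim fluorescent proteins and wash out soluble LC3, but autophagosome-bound reporter generally remains visible. Bleed-through could mimic H3 puncta, although sequential scanning with well-separated fluorophores should make it negligible, and our treated no-primary coverslips would reveal it.

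We should therefore see strong nuclear H3 of about equal intensity in both groups, with no cytoplasmic H3 puncta above background. The LC3 channel should show a few puncta with vehicle and clearly more with BIX-01294, without matching H3 signal. No-primary controls should retain the LC3 puncta and be dark in the H3 channel.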